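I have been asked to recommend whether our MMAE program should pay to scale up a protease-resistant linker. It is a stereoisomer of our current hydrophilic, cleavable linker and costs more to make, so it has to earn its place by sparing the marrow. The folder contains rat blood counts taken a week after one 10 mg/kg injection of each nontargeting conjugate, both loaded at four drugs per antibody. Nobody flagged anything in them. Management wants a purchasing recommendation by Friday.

Before I can price the benefit, I need an experiment capable of showing it. First-week suppression appears mostly to reflect hydrophobicity and nonspecific uptake, which these isomers should share. Damage from neutrophil protease cleavage seems to mount over successive doses. These counts could therefore look the same whether the expensive linker helps greatly or does nothing.

I will first confirm comparable plasma binding and antibody exposure. Then I will request six rats each for vehicle and the two conjugates, keeping 10 mg/kg intravenously but giving it on days 1, 8, 15 and 22. I need neutrophils and reticulocytes before the second and fourth injections and on day 29, followed by sternum and femur histology. If money is tight, interim necropsies can go, but all four doses stay.

Late sparing by the resistant isomer, confirmed in the sections, would support buying it. The evidence for this timing is thin, so I will check whether our own groups start together and then separate. On Friday I will recommend holding the order until we know.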